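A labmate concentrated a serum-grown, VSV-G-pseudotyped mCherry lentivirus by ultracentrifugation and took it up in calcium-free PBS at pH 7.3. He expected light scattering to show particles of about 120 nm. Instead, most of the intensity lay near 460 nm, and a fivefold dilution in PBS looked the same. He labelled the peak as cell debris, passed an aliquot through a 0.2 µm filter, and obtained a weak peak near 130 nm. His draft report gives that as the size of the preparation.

The filter may have removed much of the vector he meant to describe. With little serum per virion, VSV-G particles can self-aggregate to about 400-500 nm, even in neutral, calcium-free PBS. These clusters survive dilution, so his dilution check does not establish debris.

He should return to unfiltered stock and titrate in serum up to 10% at several vector dilutions, staying below pH 7.4. Diluent and a processed mock harvest should be read at the same fixed attenuation and position. For each aliquot, he should divide the large peak's intensity by the free-virus peak's intensity. A ratio that falls as serum per virion rises points to vector clusters.

Serum's own scattering also lowers that ratio, so he needs an independent check. A dispersed aliquot should keep its signal through a 0.2 µm filter, while the PBS stock may lose about half its p24. Removal of the large peak by anti-VSV-G antibody and magnetic beads would support the assignment. If these checks agree, he should report clustered vector with some free particles.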